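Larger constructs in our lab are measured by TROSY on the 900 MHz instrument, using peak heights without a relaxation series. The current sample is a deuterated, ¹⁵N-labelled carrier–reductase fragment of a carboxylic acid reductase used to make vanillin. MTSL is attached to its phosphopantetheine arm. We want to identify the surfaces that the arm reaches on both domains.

1. Acquire the paramagnetic TROSY first, because this sample will become its own reference.
2. Add fivefold excess ascorbic acid from 200 mM stock and wait two hours at 25 °C. This changes one hydrogen, whereas substituting the analogue ATSL can trap the arm in two states, splitting key peaks despite a single mass and inflating ratios roughly twofold.
3. Confirm unchanged pH and complete peak recovery, then reacquire and divide paramagnetic heights by reduced heights.
4. Count reference peaks against holo and reject doubling, since evidence across proteins is scarce.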